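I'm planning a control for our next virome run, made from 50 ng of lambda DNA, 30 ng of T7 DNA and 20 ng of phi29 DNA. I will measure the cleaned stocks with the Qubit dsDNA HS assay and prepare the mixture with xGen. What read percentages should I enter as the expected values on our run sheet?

Enter 50% for lambda, 30% for T7 and 20% for phi29, which is each Qubit mass divided by the 100 ng total.

Those expectations would need revisiting if the mixture held DNA like T4's, with glucosylated, hydroxymethylated cytosines. T4 overshoots its Qubit-based share by a factor of about two to three and a half in single-stranded ligation libraries, which makes a NanoDrop comparison worthwhile for that stock.

Your three genomes lack that modification, and ordinary genomes hold their proportions with xGen. Pool by Qubit and run the control as planned.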